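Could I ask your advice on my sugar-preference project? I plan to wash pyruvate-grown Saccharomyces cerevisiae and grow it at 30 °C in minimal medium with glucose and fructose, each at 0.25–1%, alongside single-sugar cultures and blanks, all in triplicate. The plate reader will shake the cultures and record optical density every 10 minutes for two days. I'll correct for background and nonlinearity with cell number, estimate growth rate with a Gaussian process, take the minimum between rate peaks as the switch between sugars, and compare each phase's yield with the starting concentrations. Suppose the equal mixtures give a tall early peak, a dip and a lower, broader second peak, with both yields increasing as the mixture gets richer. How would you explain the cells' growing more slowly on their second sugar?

I don't think they would be growing on a second sugar at all. That lower, broader peak is most likely respiration of the ethanol they made while fermenting both sugars.

My first question is whether glucose and fructose could produce such a dip. They enter through the same hexose transporters, are both phosphorylated by hexokinase, and support very similar growth rates. Glucose disappears somewhat faster, but the two are consumed together, and finishing the fructose requires no new pathway. Both should therefore fit under your first peak.

What would force a pause, then? At these concentrations, yeast ferments much of the sugar even with shaking. Once it is gone, the cells must build up respiration, the glyoxylate cycle and gluconeogenesis, and they then grow much more slowly on ethanol. Two days is long enough to see that. Your yields fit too, because more sugar gives both more initial biomass and more ethanol. Optical density cannot identify the substrate, however carefully you correct it, so your minimum would be marking total sugar exhaustion.

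I'd look first at the single-sugar wells. At the same total sugar concentration, glucose alone and fructose alone should each show much the same two peaks as the mixture. To measure preference, sample parallel cultures through the first peak and assay glucose, fructose and ethanol enzymatically or by HPLC. At the dip, I expect both sugars to be nearly gone and ethanol near its maximum.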